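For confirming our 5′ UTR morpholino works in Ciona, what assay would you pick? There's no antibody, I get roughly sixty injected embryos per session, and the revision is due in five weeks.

I'd use a fluorescent reporter knockdown. Clone your gene's 5′ UTR, including the morpholino site, and the first few codons in frame with GFP, then co-inject the capped mRNA with the morpholino and an untargeted mCherry mRNA. Each embryo gives you a measurement the next day, so sixty is plenty.

Split each session into three groups of about twenty:

- Reporter plus control morpholino sets the baseline.
- Reporter plus your morpholino, at the dose used in the paper, should lose most of its GFP.
- Reporter with the binding site mutated or replaced, plus your morpholino, should stay bright.

Titrate the mRNA first and use the least that gives a clear signal, since excess can mask knockdown. Image at early tailbud with fixed exposures, subtract uninjected autofluorescence, and plot GFP relative to mCherry for each embryo across three batches. Allow two weeks for cloning and the pilot, two for injections, and one for poor gametes or writing.

Before building anything, sequence the target site from several of your own adults. Ciona is very polymorphic, and many transcripts are trans-spliced, so also check in cDNA that the site survives in the mature message. If the site spans an exon junction or lies in an internal exon, add RT-PCR from the flanking exons in morphants and controls, since the oligo might also disturb splicing, which the reporter would miss.

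If the mRNA signal is weak, put the same fusion behind a strong, established tissue driver and inject the plasmid, accepting some mosaicism.

The reporter shows that the oligo blocks its target sequence, but doesn't establish endogenous knockdown or specificity. If the reviewer is questioning the phenotype, add a rescue with coding sequence lacking the UTR, or reproduce it with a second, non-overlapping morpholino. I'd order that oligo now. A splice blocker is a good choice for a zygotically expressed gene, because you can verify it by RT-PCR on a pool of about twenty embryos.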